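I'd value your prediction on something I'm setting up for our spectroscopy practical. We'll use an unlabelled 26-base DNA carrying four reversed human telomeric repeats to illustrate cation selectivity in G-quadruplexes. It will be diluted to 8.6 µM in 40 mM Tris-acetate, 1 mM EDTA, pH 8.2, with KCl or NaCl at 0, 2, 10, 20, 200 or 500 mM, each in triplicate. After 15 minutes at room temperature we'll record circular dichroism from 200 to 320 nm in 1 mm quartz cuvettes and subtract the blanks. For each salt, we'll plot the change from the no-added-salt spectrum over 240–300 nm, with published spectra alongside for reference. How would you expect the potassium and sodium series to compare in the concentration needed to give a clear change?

Reversing the repeats keeps the four runs of three guanines, so the strand should still fold, although its topology may differ from that of the usual telomeric sequence. Potassium fits well between the quartets and costs less to dehydrate than sodium, so less of it should be needed.

Could the buffer fold the DNA first and spoil your baseline? Tris is too bulky for the channel, and pH 8.2 leaves guanine largely neutral. Disodium EDTA would bring roughly 2 mM sodium, too little for much folding at room temperature. Both series also share that baseline, so a little initial structure wouldn't change their order.

Your DNA should give an absorbance of roughly 0.2 at 260 nm, which is workable, and 15 minutes is enough for substantial intramolecular folding.

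I'd therefore expect potassium to act at roughly tenfold lower concentration, or better. As an estimate, KCl should give a clear change by 2–10 mM, while NaCl should give small changes up to about 20 mM and clear ones at 200 and 500 mM.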